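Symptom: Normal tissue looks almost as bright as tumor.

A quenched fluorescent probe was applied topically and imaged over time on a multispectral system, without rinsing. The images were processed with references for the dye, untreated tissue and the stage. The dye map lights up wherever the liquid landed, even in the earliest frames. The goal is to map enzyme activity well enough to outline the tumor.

Unmix intact and activated probe as separate components. Quenching is incomplete, and one dye reference mistakes leftover emission for enzyme activity. Subtracting frame one cannot follow pooling or drainage.

Use freshly treated skin for the intact spectrum and maximally activated tumor for the other, removing each site's autofluorescence. Fit both alongside tissue and stage, allowing no negative weights, and display the activated map.

Evidence for a spectral shift is narrow, so check that your peak-normalized spectra differ more than replicates do. Otherwise, keep one dye spectrum, baseline subtraction and an inhibitor control.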